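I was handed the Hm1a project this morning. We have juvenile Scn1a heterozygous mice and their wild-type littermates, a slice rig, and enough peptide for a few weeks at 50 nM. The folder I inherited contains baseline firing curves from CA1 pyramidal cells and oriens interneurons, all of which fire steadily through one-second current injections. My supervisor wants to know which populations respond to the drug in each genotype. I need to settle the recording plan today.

Spiking is all or none, so when an input succeeds half the time, a few millivolts can change many trials. That is where I should look. Extending the inherited curves could give me a false negative, probably because somatic current bypasses the dendritic amplification that synaptic input receives.

I'll cut angled parasagittal slices to keep interneuron connections, leave out blockers, and record in current clamp near −60 mV with at most 50 pA of holding current. Schaffer collateral shocks will drive pyramidal cells and, through them, the interneurons. To bypass that relay, I'll stimulate the alveus.

The essential part is to tune each cell to four to six spikes per ten shocks at 1 Hz, then leave the dial alone while Hm1a washes in. The change in probability is my primary outcome. I expect increases in both wild-type populations despite intact inhibition, so pyramidal cells are no negative control. I need time-matched vehicle runs, plus fiber volley and field EPSP slope measurements to catch changing input.

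Afterward I'll retune to 50% and divide that intensity by the starting one. Anything below one indicates greater excitability, and wild-type pyramidal cells may need only about half. I'll compare thresholds at matched probability, using the voltage where dV/dt reaches 10 mV/ms, then check with 10 ms somatic pulses at rheobase. Those pulses can miss genotype differences.

Can I label single cells? The standard error of the change is sqrt[(p1(1−p1) + p2(1−p2))/n], with p1 and p2 the probabilities before and after, and n independent trials each. Ten trials give about 0.22, so I'll compare groups. Individual calls would need perhaps fifty trials and a change beyond both two standard errors and my vehicle range, though that rule is unvalidated.

Mutant interneurons may respond normally while mutant pyramidal cells do not, so I won't read response size as NaV1.1 abundance.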